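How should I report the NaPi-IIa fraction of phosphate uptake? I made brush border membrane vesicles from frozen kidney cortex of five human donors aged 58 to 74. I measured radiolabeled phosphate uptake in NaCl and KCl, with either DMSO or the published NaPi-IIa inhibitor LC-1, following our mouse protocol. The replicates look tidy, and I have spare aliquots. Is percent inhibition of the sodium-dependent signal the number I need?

Your donors are human, and your only inhibitor is LC-1, which blocks NaPi-IIb and NaPi-IIc as well as NaPi-IIa. Those two contribute almost nothing in mouse kidney vesicles, but in yours they could add 20–40 percentage points, possibly doubling the answer at these ages.

Thaw the spares and run vehicle, the selective NaPi-IIa inhibitor BAY-767, and LC-1 side by side. Use triplicates in both salts, 1% DMSO, and ten seconds at 25°C and pH 7.4. Subtract KCl from NaCl uptake within each treatment, calling the results V, S and P, respectively.

Report 100 × (V − S)/V as NaPi-IIa, 100 × (S − P)/V as NaPi-IIb/c, and 100 × P/V as transport outside their family, SLC34. Calculate these per donor, keeping sexes and age groups apart.

Titrate both compounds from 1 nM to their solubility limit of 100 µM and look for plateaus, since incomplete block by BAY-767 would understate NaPi-IIa. Until you have rerun the assay, label your existing percentage as total SLC34 activity.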